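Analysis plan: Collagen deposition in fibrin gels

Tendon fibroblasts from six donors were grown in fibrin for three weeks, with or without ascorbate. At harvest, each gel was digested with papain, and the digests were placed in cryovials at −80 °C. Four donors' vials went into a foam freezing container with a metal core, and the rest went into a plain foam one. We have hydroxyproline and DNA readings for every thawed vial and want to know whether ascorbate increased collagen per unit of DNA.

All six donors will be analyzed together in the standard paired comparison.

The use of two containers would be a concern if cells had to recover after thawing. Passive containers can cool at quite different speeds, and the resulting injury may escape a next-day viability stain. That situation requires measured cooling curves and several days of follow-up culture. Here the gels were digested before freezing, so no living cells entered either container. Hydroxyproline and total DNA content do not depend on achieving 1 °C/min, and no container adjustment is planned.

We will subtract blanks, convert readings to concentrations using each plate's standards, and multiply by the dilution factor and digest volume. Samples above the standard range will be diluted and assayed again. For each gel, hydroxyproline mass will be divided by DNA mass, and replicate gels will be averaged within donor and treatment.

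The log-transformed ratios will be compared by a paired t-test, with donor as the unit. We will report the fold change, its 95% confidence interval and a plot of all six pairs.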